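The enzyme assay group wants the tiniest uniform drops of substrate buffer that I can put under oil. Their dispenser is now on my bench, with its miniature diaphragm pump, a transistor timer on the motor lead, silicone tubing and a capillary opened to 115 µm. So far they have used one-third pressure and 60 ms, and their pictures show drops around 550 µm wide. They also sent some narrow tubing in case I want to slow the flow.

The timer is on the motor lead, so every shot starts with the pump at rest. It has to spin up and pressurize the tubing before liquid can pass the capillary threshold, 2γ/R, with γ the interfacial tension and R the meniscus radius. Hard driving should cross that threshold promptly each time. Soft driving tends to sputter unless the pulse is long, leaving a minimum about twice as large. So my first move is to turn their pressure all the way up.

The narrow tubing can wait. A steady Poiseuille calculation might argue for it, but the needle probably never experiences the full gauge pressure during a short burst.

At maximum pressure, I'll fire five 10 ms shots of their buffer into oil and image them beside a scale. Using V = πd³/6, their present drops hold about 87 nL. I am hoping for roughly 25 nL, which would be 363 µm across.

Holding pressure constant, I'll take off 1–2 ms per round, recording the mean, standard deviation and any blanks. When blanks appear or the spread jumps, I'll go back to the shortest duration that behaved well.

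Next I'll explore longer pulses for the upper boundary, since instability may arrive by around 25 ms. Within the stable range I'll fit V = a + bt, where t is duration, leaving the intercept free. The fit may be only moderately good. Lower pressure is worth using if the tip jets, or if they later want larger doses with better linearity.

Finally, I'll make a fresh batch at the chosen setting, expecting scatter near 15%. These expectations have a narrow basis, and the spin-up explanation hasn't been tested directly, so that batch supplies the number I report. Another needle, liquid or pressure will need a new calibration, and a syrupy formulation would raise the minimum.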